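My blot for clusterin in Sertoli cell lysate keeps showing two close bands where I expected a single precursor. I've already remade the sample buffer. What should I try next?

My best bet is two glycoforms of the precursor. Clusterin carries around six N-glycans, and differences in occupancy or processing readily split the band. Denature 20 µg of lysate, then run untreated, Endo H and PNGase F aliquots side by side after an hour at 37 °C. Add NP-40 to 1% before PNGase F, since SDS inhibits it.

If PNGase F collapses both to about 50 kDa, you have your answer and nothing needs fixing. Endo H shifts the roughly 60 kDa ER precursor, while a resistant upper band has reached the Golgi.

If your pair sits at 35 to 45 kDa instead, you're probably seeing the cleaved mature chains, which Sertoli cells make abundantly. Check which chain your antibody recognises and run a nonreducing lane, well away from the reduced ones, where they should stay linked at 70 to 80 kDa.

Serum also contains clusterin, so for cultured cells, include a lane of unused medium and wash three times with PBS before lysis.

Should a full-length doublet survive digestion, lyse fresh cells straight into hot SDS buffer to exclude proteolysis. If it persists, use a second antibody or a knockdown to check that both bands are clusterin. If they are, compare PNGase F alone with PNGase F followed by lambda phosphatase (without phosphatase inhibitors), since a phosphorylation doublet may merge only once the glycans are off.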